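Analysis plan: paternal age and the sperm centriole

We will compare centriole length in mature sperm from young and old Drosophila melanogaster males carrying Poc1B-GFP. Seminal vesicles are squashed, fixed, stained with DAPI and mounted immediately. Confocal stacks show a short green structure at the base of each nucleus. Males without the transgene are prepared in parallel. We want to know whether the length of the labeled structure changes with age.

Measure the green structure directly as the Poc1B-labeled centriole, applying one segmentation rule to both age groups. A signal at this position would need further scrutiny if it came from immunostaining, since goat and donkey IgG secondaries commonly attach to the nuclear base of mature fly sperm without a primary. These slides go from fixation to DAPI to mounting and never encounter an antibody. The signal is the fusion protein's own fluorescence, so neither special detection reagents nor secondary-only slides are needed.

Use the males without the transgene to establish autofluorescence, and fix the detection threshold before revealing the age labels. Keep laser power, gain and section spacing constant. Exclude sperm whose centrioles are saturated, overlap a neighbor or extend beyond the stack, and record those exclusions for each group.

Trace each remaining structure along its long axis in three dimensions. Average the lengths within each male, since the male is the independent replicate. Report the difference between age groups with a 95% confidence interval, describing it as a difference in Poc1B-GFP-labeled length.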